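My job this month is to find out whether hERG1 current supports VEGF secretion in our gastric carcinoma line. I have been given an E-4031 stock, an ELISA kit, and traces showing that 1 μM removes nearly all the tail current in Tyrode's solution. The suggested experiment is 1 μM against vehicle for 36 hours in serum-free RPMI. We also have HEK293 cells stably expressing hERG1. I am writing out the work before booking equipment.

If VEGF came back unchanged, could I say the channel had been blocked? I could not, because those traces were made in Tyrode's. Culture medium can take away much of a blocker's effect within minutes, and neither omitting serum nor adding fresh drug guarantees protection. The rig therefore gets booked first.

I'll make 1, 3, 10, 30 and 50 μM E-4031 in three ways: fresh in Tyrode's, in RPMI kept at 37°C for 15 minutes, and in RPMI kept on the carcinoma cells for 36 hours. Drug-free RPMI will get the same handling.

Using the HEK293 cells, I'll hold at 0 mV for 10 seconds and measure the tail at −120 mV. Conditioning at −70 mV should largely remove that tail. For each solution, percentage block is 100 × (1 − tail with drug / tail without drug). Weakening by 15 minutes would suggest a fast effect of the medium, while extra weakening by 36 hours would suggest breakdown or depletion.

These numbers will set the secretion doses. The series has to reach a concentration that still blocks strongly at 36 hours, and any fall in VEGF should follow block in RPMI. I can't borrow a multiplier, since the evidence I know concerns just one other drug in another medium. If 1 μM keeps its effect, I needn't raise it.

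Higher doses could also inhibit EAG channels. I'll need a line that expresses those but lacks hERG1, and its secretion should stay unchanged even at my top dose. I'll also use a second hERG blocker, express VEGF per cell, and measure another secreted protein to catch general suppression.

If VEGF stays flat under verified strong block, I'll report evidence against a role for the current. If I can't verify block, I'll report an inconclusive experiment, however well the wells agree.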